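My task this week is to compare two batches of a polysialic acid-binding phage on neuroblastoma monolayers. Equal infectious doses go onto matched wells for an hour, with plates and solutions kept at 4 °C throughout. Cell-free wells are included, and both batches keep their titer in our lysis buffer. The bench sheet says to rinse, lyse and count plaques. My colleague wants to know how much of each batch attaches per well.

Do I need a stripping step? That matters when measuring internalization, where surface phage inflates the count and neither acid nor protease reliably eliminates it. Then I would displace it with repeated soluble polysialic acid incubations and subtract an unlysed control.

But these cells stay at 4 °C, where they bind phage without taking it in. Surface phage is exactly what I am meant to count, and stripping would discard it. I will rinse with cold PBS, lyse and titer as written, using the cell-free wells to judge sticking to plastic.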